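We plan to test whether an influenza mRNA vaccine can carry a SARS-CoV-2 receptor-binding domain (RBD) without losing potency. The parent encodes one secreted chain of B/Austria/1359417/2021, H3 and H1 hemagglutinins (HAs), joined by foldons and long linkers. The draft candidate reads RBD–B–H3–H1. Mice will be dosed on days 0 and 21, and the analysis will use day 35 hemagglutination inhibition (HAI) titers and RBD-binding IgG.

An HAI titer from a fusion vaccine can depend on where the antigen sits in the chain. In mice, an RBD ahead of B–H3–H1 lowers both B and H3 titers while sparing H1, despite the foldons and linkers. The cause is unsettled. Analyzing the draft alone could therefore lead us to reject a workable combination.

The primary candidate will instead be B–H3–H1–RBD, with B directly after the signal peptide, an order that avoids both losses. We will compare 12 µg of it with 6 µg of the parent, both in lipid nanoparticles.

Before dosing, we will fix the largest acceptable loss, for example twofold. For each strain separately, we will calculate the mean log2 titer of the candidate minus that of the parent, with a 95% confidence interval. A twofold margin requires a lower bound above −1. Strains will not be pooled, since an intact H1 response could obscure losses elsewhere. RBD IgG will be reported as binding, which does not establish protection.

We will advance the candidate only if all three strains pass and it raises RBD-binding IgG.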